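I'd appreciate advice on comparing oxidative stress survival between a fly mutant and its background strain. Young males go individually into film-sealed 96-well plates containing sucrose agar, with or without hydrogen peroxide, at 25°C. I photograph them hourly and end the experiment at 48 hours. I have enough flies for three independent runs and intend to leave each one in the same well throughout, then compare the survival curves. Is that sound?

Yes, go ahead. Sealed wells become a concern in assays lasting weeks, where accumulating droplets appear to kill susceptible strains and fresh plates are needed every 2–3 days. Your experiment is over at 48 hours, by the time the first such change would be due. Transfers would only add handling and interrupt the exposure.

Prepare the medium fresh for each run, adding peroxide once the agar has cooled but is still pourable. Let it set and lose its surface moisture before sealing. Put both genotypes and both treatments on every plate in randomized positions, using flies matched for age and rearing density.

Score the photographs blind to genotype, taking death as the start of permanent immobility and confirming it with a tap at the end. Censor survivors at 48 hours. Plot Kaplan–Meier curves and compare the treated genotypes with a log-rank test stratified by run. Provided that the untreated flies of both strains survive well, you can interpret a reproducible difference as altered sensitivity to dietary peroxide.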